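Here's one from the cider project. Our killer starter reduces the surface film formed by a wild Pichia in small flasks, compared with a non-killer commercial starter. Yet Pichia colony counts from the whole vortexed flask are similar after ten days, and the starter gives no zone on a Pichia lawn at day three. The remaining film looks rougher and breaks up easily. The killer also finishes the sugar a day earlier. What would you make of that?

My best bet is that the starter is weakening the film without killing much Pichia, and you cannot yet credit the toxin, because the two starters differ in other ways. I'd consider these explanations in order.

1. Faster fermentation changes the timing of ethanol, carbon dioxide and nutrient depletion, all of which can affect film growth. Compare the starters at matched residual sugar.

2. Something secreted, or the starter cells themselves, changes Pichia's shape or interferes with it sticking together. That would fit the rough, fragile film and unchanged counts. Killers can make a yeast elongate without dying, though whether this applies to Pichia films is uncertain. Compare cell shape in both films, and keep lawns for about two weeks, checking for a white or raised ring of elongated cells around the killer alone.

3. Some killing is being hidden. A fragile film disperses into more colony-forming units than a tough one, and survivors could recover by day ten. Check for clumps microscopically, and count film and liquid separately on lysine agar on days two, five and ten. A negative lawn does not exclude activity in cider.

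The quickest useful test is to grow Pichia in sterile-filtered cider from each starter, matched for pH, ethanol and sugar, with a heated portion of each. Use triplicate flasks with identical headspace, then photograph and weigh the dried films. A heat-sensitive effect suggests a protein, while no difference points towards fermentation timing or cell contact.

A cured derivative of your killer is the best test of toxin involvement, since nutrient shortage also changes cell shape. Measure ethyl acetate too, since less film may not mean less spoilage.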